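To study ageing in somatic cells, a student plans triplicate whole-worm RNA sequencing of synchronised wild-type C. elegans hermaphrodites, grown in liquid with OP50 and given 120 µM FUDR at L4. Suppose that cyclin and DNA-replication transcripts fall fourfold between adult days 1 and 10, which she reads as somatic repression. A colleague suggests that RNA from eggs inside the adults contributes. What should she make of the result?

Let's start by asking which cells make these transcripts. An adult hermaphrodite has 959 somatic nuclei, and its somatic cells have finished dividing. Some endoreplication continues, notably in the hypodermis, but most cyclin and replication-factor RNA belongs to the germline, which uses it for proliferation and loads it into oocytes and early embryos. When we grind up whole worms, we measure all of these together.

We might hope that FUDR removes the problem. However, adding it at L4 blocks DNA synthesis and prevents viable offspring while leaving the gonad in place. Our day 1 adults still contain germ cells, oocytes and eggs that will fail to hatch. By day 10, reproduction has ended and the germline has spent over a week under replication arrest. We are therefore comparing animals with very different reproductive contents.

Could that give us fourfold? As a rough illustration, let reproductive material supply 90 of every 100 copies of a cyclin transcript on day 1. If that contribution drops to 15 while the soma stays at 10, we get the whole effect with no somatic change. Conversely, silencing the soma completely would remove only a tenth of the signal. The colleague's concern is easily large enough, although it extends to the entire germline. Washing away laid eggs would not fix it.

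She should read the fall as most likely reflecting loss of germline and embryonic RNA through age and FUDR exposure, and she cannot claim somatic repression from it. We would expect germline and maternal markers such as pgl-1 and oma-1 to fall alongside the cyclins. To examine the soma, we would sequence sorted somatic cells or nuclei, or count the transcripts in place by single-molecule FISH. Germline-deficient glp-1 animals offer a useful cross-check, bearing in mind that they age differently. There we would expect these transcripts to start low and lose most of their decline.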